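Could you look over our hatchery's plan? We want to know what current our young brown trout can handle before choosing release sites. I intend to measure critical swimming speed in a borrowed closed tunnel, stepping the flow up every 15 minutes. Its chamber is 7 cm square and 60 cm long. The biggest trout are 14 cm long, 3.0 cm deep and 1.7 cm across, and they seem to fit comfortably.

Borrow a wider tunnel first. Your biggest trout presents π × 3.0 × 1.7 / 4, about 4 cm², to the flow, which is 8% of the chamber. Convention allows 10%, but near that level faster local flow and restrained strokes can take roughly a fifth off critical speed, however comfortable the fit looks. The usual solid-blocking adjustment returns little of it, so you could reject suitable release sites.

1. Aim for 2% blockage. The side is √(4/0.02), rounded up to 15 cm.
2. Failing that, stay below 5%, for which 10 cm is enough.
3. Keep at least 56 cm, or four body lengths, between screens.
4. Before trusting the smaller option, swim size-matched trout in it and in a 15 cm chamber. Calibrate each, and keep the steps and fatigue rule identical.
5. Record from above, watching for surging and for beats that quicken without widening.

These limits come from juvenile grass carp, and 5% is only a precaution, so the size of the effect in trout needs that check.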